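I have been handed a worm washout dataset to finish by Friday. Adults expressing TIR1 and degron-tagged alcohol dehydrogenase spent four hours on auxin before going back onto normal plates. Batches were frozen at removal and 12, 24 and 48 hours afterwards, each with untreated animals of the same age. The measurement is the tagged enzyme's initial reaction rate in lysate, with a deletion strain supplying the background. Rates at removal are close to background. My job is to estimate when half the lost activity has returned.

Can I take removal as the starting point for recovery? I would hesitate with something like locomotion, which can keep going for hours after a protein disappears and then fail while levels are still low during washout. That would call for timing each readout's onset first.

Here, though, I am measuring the reaction catalysed by the tagged protein itself. A degraded enzyme molecule stops contributing immediately, so there is no downstream reserve to run out later. Activity is also already near its floor. The ordinary recovery analysis will do.

I will normalise rates to total protein, subtract the deletion background, and divide by the corresponding untreated value to get A(t). Half the loss has been regained when A(t) reaches [1 + A(0)] / 2. I will interpolate between the samples on either side of that value and estimate uncertainty from the independent batches, noting how widely the times are spaced. If activity never gets there, I will report that half recovery takes longer than 48 hours.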